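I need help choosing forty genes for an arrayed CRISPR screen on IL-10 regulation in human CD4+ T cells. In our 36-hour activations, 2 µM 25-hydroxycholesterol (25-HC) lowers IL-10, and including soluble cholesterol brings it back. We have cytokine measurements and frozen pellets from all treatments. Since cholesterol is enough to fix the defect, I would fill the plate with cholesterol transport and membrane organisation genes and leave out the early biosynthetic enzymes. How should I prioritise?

Extract RNA from those pellets before ordering guides. Dropping the early enzymes assumes that IL-10 returned while their pathway was still repressed. Although textbook feedback predicts that, soluble cholesterol can restore SREBP-2 target expression in cells receiving 25-HC. You could be discarding the very genes you want to find.

1. Assemble donor-matched samples for vehicle, 25-HC, cholesterol only and both compounds. The doubly treated sample matters most. Assay LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR alongside a stable reference.

2. Compute 2^(−ΔCt), with ΔCt equal to target Ct minus reference Ct, and express each value as a fraction of its donor's vehicle value.

3. Let that result shape the library. Continued repression alongside restored IL-10 suggests a bypass and supports favouring transport genes. Restored expression leaves cholesterol delivery, renewed synthesis and neutralisation of 25-HC all possible, so keep enzymes from across the pathway.

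4. Inhibit synthesis another way, using an atorvastatin series centred on 5 µM, with or without 250 µM mevalonate. A loss of IL-10 that mevalonate reverses argues for keeping the enzymes. Mevalonate may fail against 25-HC, which represses later steps too, so such a failure would not justify removing them.

5. Decide how many wells the side branches deserve. See whether prenyltransferase inhibitors reproduce the statin effect, and whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol undoes it. These are unlikely explanations for IL-10, and negative results would lower their priority.

6. Assay cellular cholesterol before building the screen around depletion. IL-10 can fall under statin without a detectable change in total cholesterol, although the evidence is thin and does not cover 25-HC or particular membrane pools.

If the transcripts do recover, base your rationale on IL-10 tracking expression of the biosynthesis pathway. Dependence on flux remains a hypothesis that needs isotope tracing. Retain some uptake genes as well, because external lipid supply may contribute.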